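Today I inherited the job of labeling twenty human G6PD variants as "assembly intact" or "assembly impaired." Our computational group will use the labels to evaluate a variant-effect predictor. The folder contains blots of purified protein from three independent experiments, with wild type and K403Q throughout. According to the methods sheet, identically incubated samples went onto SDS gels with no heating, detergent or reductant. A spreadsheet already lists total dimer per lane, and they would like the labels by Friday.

The natural first move is to set a cutoff on that spreadsheet and call the dimer-rich variants intact. That could penalize the predictor for being right. Under these conditions, functional enzyme ends up about seven-tenths monomer, while severe variants that bind structural NADP+ poorly survive as a sluggish, faulty dimer.

So I need the original images. I will outline the slow, intermediate and fast dimer bands and the monomer, correct each for background, and calculate fraction = band / (slow + intermediate + fast + monomer). Then I will run one-way ANOVA on each fraction, with Dunnett's comparisons to wild type. A gain in slow dimer with a loss of monomer earns the label "provisionally impaired." Lanes like wild type get "no gel defect detected," because they could still contain poor enzyme.

Since findings elsewhere are mixed, I should first see whether our own K403Q shows the slow band. I will also request a fully denaturing gel, where the shift should disappear, plus activity and size-exclusion measurements before anyone treats these labels as ground truth.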